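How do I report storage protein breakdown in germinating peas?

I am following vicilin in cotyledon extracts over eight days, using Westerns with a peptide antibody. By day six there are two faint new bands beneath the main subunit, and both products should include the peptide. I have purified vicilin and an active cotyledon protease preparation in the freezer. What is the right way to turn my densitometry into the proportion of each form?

Most people divide each band by the summed signal, but that assumes equal signal per molecule. Even after denaturation, fragments with the complete epitope can blot much more weakly or strongly than their parent. Your faint products could be plentiful.

Use those freezer stocks to get a view that needs no antibody. Digest vicilin at tenfold protease increments, then load matching gels for Coomassie and a Western. Confirm band identities and epitope coverage by mass spectrometry. A product that stains heavily but hardly blots exposes a blind spot and calls for another antibody.

For measurable bands, use dilutions where both readouts are linear. Divide stain intensity by sequence-calculated mass to approximate relative moles, then divide blot intensity by that amount to obtain r. For seedling band intensities I, each tracked form's percentage is 100 × (I/r)/Σ(I/r).

Test this on a second digest, and spike digest into denatured cotyledon extract to confirm the factors and detection limits. Evidence for this bias is thin, so let your paired gels decide whether vicilin needs correcting.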